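A reporter protein can dwindle with no edit in its gene and no fall in its messenger RNA. That struck me in my reading on prime editing. Just aiming the editor's nicking enzyme at the gene is enough, though nobody knows why. A guide aimed nowhere misses this, so editing looks too efficient. More broadly, a control that never arrives can't reveal what arrival alone does.

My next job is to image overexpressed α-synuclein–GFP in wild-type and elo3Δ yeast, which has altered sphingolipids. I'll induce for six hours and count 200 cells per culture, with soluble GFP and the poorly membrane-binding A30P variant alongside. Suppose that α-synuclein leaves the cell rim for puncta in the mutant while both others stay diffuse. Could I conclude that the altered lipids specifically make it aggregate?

Neither control arrives at the membrane in quantity, so, like the guide aimed nowhere, neither shows the cost of simply being there. I'd be crediting α-synuclein with something other membrane cargo might do. And harmless GFP with a plasma membrane anchor does become punctate in elo3Δ, and slightly toxic, while soluble GFP is untouched. My supposed result wouldn't establish specific aggregation.

I'll add GFP with Ste18's last nine residues at its very C terminus, on the same vector and promoter, checking for comparable abundance and harmless rim localization in wild type. If its puncta match α-synuclein's in the mutant, I'll report general mishandling of membrane-targeted proteins.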